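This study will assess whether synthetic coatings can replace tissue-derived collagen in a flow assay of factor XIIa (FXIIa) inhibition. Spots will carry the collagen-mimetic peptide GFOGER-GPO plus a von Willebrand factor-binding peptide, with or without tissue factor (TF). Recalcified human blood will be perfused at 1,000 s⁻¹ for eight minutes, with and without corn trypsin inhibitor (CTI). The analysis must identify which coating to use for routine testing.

The TF coating will be analysed as a test surface, because treating it as an FXIIa-independent control would misread real inhibition. In human blood under these conditions, CTI removes a greater absolute amount of fibrin when TF is present. This holds on collagen, which barely clots alone, and on this peptide mixture, which clots well without TF.

Because laboratories differ in their results, the first stage will verify the pattern here. About three donors will give blood into citrate with and without 40 µg/mL CTI. Duplicate runs will use paired spots, with 500 pM TF overlaid downstream.

For each donor and coating, the reduction will be mean untreated fibrin minus mean fibrin with CTI. The main contrast will be the reduction with TF minus the reduction without it, judged against variation between duplicates. Baselines will accompany all reductions, and percentages will not determine the choice.

Unless this stage contradicts the expected pattern, peptide/TF will become a primary surface, with TF-free spots retained for isolating the contact pathway.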